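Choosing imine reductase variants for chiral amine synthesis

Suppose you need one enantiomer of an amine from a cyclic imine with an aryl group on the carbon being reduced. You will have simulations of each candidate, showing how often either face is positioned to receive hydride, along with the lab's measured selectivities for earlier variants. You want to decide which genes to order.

1. Simulate measured variants of both preferences on your imine first. Counting near-attack conformations misassigns about half of limonene epoxide hydrolase variants with cis-stilbene oxide, even with more sampling. Whether aryl imines suffer likewise needs checking.
2. Require correct calls for both preferences and better accuracy than always guessing the majority, because lopsided reference sets flatter poor predictors.
3. If the counts pass, order genes by them. If they fail, exclude nothing on their basis and select by measured enantiomeric excess, since filtering would lose useful enzymes.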